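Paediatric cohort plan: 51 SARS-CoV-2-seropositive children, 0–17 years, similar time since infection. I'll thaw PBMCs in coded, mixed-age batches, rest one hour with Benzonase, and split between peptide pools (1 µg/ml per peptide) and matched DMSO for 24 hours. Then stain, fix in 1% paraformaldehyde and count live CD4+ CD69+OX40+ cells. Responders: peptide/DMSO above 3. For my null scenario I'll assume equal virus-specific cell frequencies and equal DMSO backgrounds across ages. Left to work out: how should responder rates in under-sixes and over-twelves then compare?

The obvious expectation is equal responder rates. The peptide well contains background plus virus-specific activated cells, and the DMSO well contains background alone. If both quantities are distributed equally across ages, their ratio is too. For illustration, a background of 0.05% and a specific frequency of 0.20% give a ratio of five, whether the child is three or fifteen.

To undo that, something would have to make the assay read the same frequency differently by age. Young children have proportionally more naive CD4 cells, which could dilute a memory response, but my null already fixes the specific frequency among the CD4 cells I count. Time since infection is similar, and coded, mixed-age batches spread thawing and staining variation across the groups.

The remaining candidate is cell number, because smaller blood draws could leave fewer events and noisier ratios in the under-sixes. That would matter if their DMSO wells held only a handful of positive cells. However, young children have high lymphocyte counts, and even 2 to 3 ml of blood should yield several million PBMCs, as a rough estimate. After freezing losses and splitting, something like 50,000 to 100,000 CD4 events per well is realistic. At the illustrative background, that gives 25 to 50 DMSO events and a counting error of roughly 15 to 20%. This could move an occasional borderline child either way across the threshold, but would not create an appreciable age trend.

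The obvious reading holds, so under the null I expect the same responder rate in under-sixes and over-twelves, apart from sampling variation. With perhaps 17 children per group, each child accounts for about six percentage points, and an observed gap of 15 to 20 points could easily arise by chance.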